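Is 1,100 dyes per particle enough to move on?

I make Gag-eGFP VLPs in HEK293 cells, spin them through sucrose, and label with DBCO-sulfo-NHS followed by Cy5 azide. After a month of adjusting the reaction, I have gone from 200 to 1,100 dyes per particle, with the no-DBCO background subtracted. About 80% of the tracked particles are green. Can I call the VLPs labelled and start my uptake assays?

Not yet. Your other 20% are probably extracellular vesicles, which can capture nearly all the dye despite budding from the same cells. That can leave just a few percent of VLPs visibly labelled.

Vesicles carrying 1,100/0.2 = 5,500 dyes each would explain your entire signal. Label vesicles from mock-transfected cells, matching culture history, vesicle concentration and chemistry, and measure their load, E. Assuming they resemble yours, each VLP carries (1,100 − 0.2E)/0.8. Then image both colours and count what fraction of green spots have Cy5 within 200 nm.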